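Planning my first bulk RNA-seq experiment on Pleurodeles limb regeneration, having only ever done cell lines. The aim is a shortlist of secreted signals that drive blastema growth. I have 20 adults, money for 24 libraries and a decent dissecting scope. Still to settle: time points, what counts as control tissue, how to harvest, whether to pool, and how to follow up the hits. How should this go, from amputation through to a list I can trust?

I'd sequence four stages with six unpooled replicates each.

1. Under anesthesia, amputate both forelimbs of 18 animals at mid-humerus, keeping two spares. Save 2 mm from each cut site as day 0, and sequence six.
2. Harvest six animals each at wound healing, early bud and mid bud, roughly days 7, 14 and 21, staging by morphology.
3. Snap-freeze one regenerate with 0.5 mm of stump, and some blood separately. Fix the other regenerate for histology, since changing cell proportions can mimic regulation.
4. Extract in mixed batches, aiming for RIN above 8 and 30 million reads.
5. Use DESeq2 to find genes higher in buds than in both earlier stages, then filter for secreted ligands.
6. Locate your top ten by HCR. Nucleated newt red cells can express growth factors and accumulate in blastemas. This may not hold in Pleurodeles, so check with a globin probe and blood qPCR.
7. Test the best with inhibitors or soaked beads, scoring EdU and blastema size.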